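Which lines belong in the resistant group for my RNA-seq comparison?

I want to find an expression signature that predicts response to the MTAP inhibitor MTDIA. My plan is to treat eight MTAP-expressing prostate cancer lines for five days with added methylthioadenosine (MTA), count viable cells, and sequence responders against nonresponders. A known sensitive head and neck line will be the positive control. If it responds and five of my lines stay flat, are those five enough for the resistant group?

You would not have a resistant group yet. Prostate cancer lines given MTDIA plus MTA look resistant at four to six days, yet respond at nanomolar doses by day 12. Your signature could end up comparing fast responders with slow ones. The head and neck control shows that the drug works, but it cannot show that five days is long enough for a different line.

Give each flat line four treatments in triplicate: vehicle, 100 nM MTDIA, 20 µM MTA, and both compounds. The MTA is essential, because prostate cultures stay insensitive without it even at day 12. Replace medium and compounds every 48 hours. On days 4, 8 and 12, count a small sample by trypan blue exclusion, moving the remaining cells to a larger vessel when continuing. Do not stop on a negative at day 8, which still misses some responses.

Hold the sequencing until the final counts are in. Move every line with clearly fewer cells in the combination than in MTA alone to the responder group, and use only those still unaffected on day 12 as comparators.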